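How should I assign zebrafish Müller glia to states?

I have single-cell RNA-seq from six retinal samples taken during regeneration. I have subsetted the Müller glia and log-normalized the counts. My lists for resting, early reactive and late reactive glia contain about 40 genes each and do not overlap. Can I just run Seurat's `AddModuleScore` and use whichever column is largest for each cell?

**Accepted answer**

For states this similar, use Adjusted Neighborhood Scoring (ANS) from the outset.

Both `AddModuleScore` and SCANPY's `score_genes` sample controls from about 25 expression bins. The uppermost bin is very wide, so markers low in it have too much subtracted, while those high in it have too little. Markers often land there, and each list acquires its own constant error whether or not the lists overlap. Glia versus photoreceptors would usually survive that error, but your three states could collapse into one label.

1. Merge the glia from all six samples. Separate scoring would change the controls and exaggerate batch differences.
2. Calculate every gene's mean across those cells and sort by it.
3. Use c = 100 controls per marker. Delete markers among the c/2 = 50 most expressed genes, since they cannot be matched. If that leaves few markers, extend the list or lower c.
4. Working on one signature at a time, take its genes out of the sorted table. Compute a rolling average of the remaining means over c consecutive genes.
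5. Pair each marker with the window whose average is nearest its mean.
6. For each cell, calculate score = mean over markers of (marker expression − mean expression of its window).
7. Label the cell with its top-scoring signature.

Afterward, confirm that each column averages roughly zero. Plot the scores in groups identified some other way, and suspect an offset if one signature leads in all of them.

If you have reference labels, compare your balanced accuracy with that of ten-fold cross-validated logistic regression on the same scores. Much better regression performance points to mismatched scales. If both do poorly, you need better markers, which is a particular risk with borrowed lists.

Expect some misassignments even with ANS. Its scores depend on which cells you include, so a winning score does not prove that late reactive glia are present. Use the continuous values to study transitions.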